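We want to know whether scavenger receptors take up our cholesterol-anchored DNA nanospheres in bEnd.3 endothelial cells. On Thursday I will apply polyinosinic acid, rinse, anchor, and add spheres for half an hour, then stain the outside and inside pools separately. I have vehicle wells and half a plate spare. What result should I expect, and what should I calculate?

Expect less signal in both pools. Although cholesterol insertion should need no receptor, inhibitor pretreatment can still weaken surface binding. Your internal signal might roughly halve without entry itself being halved. That expectation rests on little evidence, and I would not put a number on the surface decline.

Subtract background per cell and divide each treated signal by the matching vehicle signal. If both retain a similar fraction, reduced attachment could account for the result. If the internal fraction is much smaller, entry is probably affected too.

Spend your spare wells on a sphere dilution series without drug. Plot inside against outside, because halving binding need not halve uptake. Treated wells that fall beneath this curve are your best evidence of an entry defect.

Use the same buffer and order throughout, confirm that the cells stay healthy, and check anchor loading with a fluorescent complementary strand. Before crediting scavenger receptors, measure binding at 4 °C and repeat with click-anchored and unanchored spheres.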